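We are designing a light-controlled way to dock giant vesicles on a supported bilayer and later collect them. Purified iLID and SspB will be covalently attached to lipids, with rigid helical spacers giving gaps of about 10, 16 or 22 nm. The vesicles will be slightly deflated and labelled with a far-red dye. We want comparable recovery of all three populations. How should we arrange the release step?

People often worry about His-tagged proteins slipping off the membrane, but your covalent anchors remove that concern.

What catches my attention is that the part setting the separation also sets each link's reach. When a deformable surface is held by many links, greater reach probably recruits more of them over a larger area, so an identical bond need not give an identical release time.

In cells, lengthening a rigid ER–plasma membrane tether makes contacts assemble faster, spread further, disassemble more slowly and retain more area, although a local concentration argument would favour the short tether. The mechanism is unproven, and synthetic membranes may differ. Still, suspect that a single timed rinse would leave more 22 nm vesicles behind and collect only the weakly attached members of that population.

Measure release before fixing a time. Match protein density, vesicle deflation and blue-light dose, then follow the adhesion footprint and the fraction still docked using far-red light alone, under the same gentle flow. Fit each decline without forcing it to zero, and keep recording to see whether any plateau holds. If the cellular pattern applies, the longest spacer should give the biggest footprints, longest half-time and largest remainder. Base the dark interval on the slowest population, and inspect the bilayer after collection. If too many vesicles remain, shorten that spacer or report the unequal yields.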